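Pig airway epithelial cells expanded feeder-free with Y-27632 at ambient oxygen can lose the ability to sustain differentiated cultures by about passage 30, so a standard incubator can cost you months without warning. Growth, morphology and markers such as p63 look normal during expansion. Affected cells even form monolayers and organoids, but the monolayers disintegrate within about two weeks at air-liquid interface, and the organoids also fall apart.

The defect is carried over from expansion, and neither low oxygen nor Y-27632 during differentiation rescues it. Its mechanism is unknown. Cells expanded at low oxygen may better tolerate the switch to serum-free medium, although chance takeover by a poorly differentiating clone could also explain the difference.

For late-passage work, expand from isolation at 2% O₂, 5% CO₂ and 37 °C. Use cFAD medium (75:25 DMEM:F12 with 10% fetal bovine serum and the cFAD supplements) plus 10 µM Y-27632. Collagen I at 10 µg/cm² is a workable coating. Then differentiate at ambient oxygen, keeping 10 µM Y-27632 in the medium. This gives lasting organoids and intact, high-resistance monolayers with cilia and mucins. Without the inhibitor, organoids survive but monolayers generally develop gaps. Low oxygen barely changes growth rate, but you need a tri-gas incubator and should still expect less mucin than at early passage.

The effect is known to occur in pig cells from below the trachea, switched abruptly from serum-containing medium to a serum-free differentiation medium (PneumaCult ALI). For similar feeder-free pig cultures, default to 2% expansion if you have the incubator. The benefit shouldn't be assumed for other species or media, so run both oxygen levels in parallel there. In any system, normal growth and basal markers do not prove that cells can differentiate, so test function at the passage you will use.

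Before replacing existing ambient-expanded stocks, differentiate late and early passages from the same donor at ambient oxygen, with and without inhibitor, following detachment and resistance for 21 days. If late cells hold and make cilia and mucins, keep your method. If both fail, troubleshoot differentiation. If only late cells fail, return to early stocks.

Ambient expansion with Y-27632 is fine for initial recovery, for work in which only cell yield and epithelial markers matter, and for differentiation at around passage 2. The passage at which failure begins isn't established. If you need differentiation after long expansion, start at 2% O₂. If you lack the equipment, bank early and use low passages.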